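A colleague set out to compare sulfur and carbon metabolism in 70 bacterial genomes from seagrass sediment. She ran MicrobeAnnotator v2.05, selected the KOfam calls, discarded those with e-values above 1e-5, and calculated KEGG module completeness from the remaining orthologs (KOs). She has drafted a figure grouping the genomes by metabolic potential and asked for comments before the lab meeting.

Calls like these arise from scoring proteins against family profiles, most of which carry their own bit score threshold. Profiles made from very few sequences have none, and this annotator then accepts whatever matches. Her e-value filter removes the weakest matches, but superfamily relatives with different functions can still pass and inflate the figure.

She should redo it after purging every KO that has no numeric threshold in her KOfam release. For any she needs, she should score the profile against the sequences it was made from and restore only hits equaling or beating the lowest result. Modules depending on KOs she cannot rescore should be shaded as unassessed.

Calls meeting published thresholds can remain. Because unfamiliar sediment lineages often miss those thresholds, she should also examine unfiltered hits for unannotated proteins. Among hits achieving half the threshold and an e-value of at most 1e-5, complete agreement on one KO justifies assignment.

She can then redraw using each protein's accepted hit with the lowest e-value, checking domains and neighboring genes wherever a changed call moves a genome between groups.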